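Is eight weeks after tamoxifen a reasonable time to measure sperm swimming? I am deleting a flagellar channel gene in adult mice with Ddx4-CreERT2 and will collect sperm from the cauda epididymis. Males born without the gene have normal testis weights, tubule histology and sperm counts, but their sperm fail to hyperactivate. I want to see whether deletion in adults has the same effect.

Keep the eight-week collection, which allows deleted germ cells to mature and replace older sperm. Long waits mislead when deficient spermatocytes die or their precursors arrest, leaving mainly cells that escaped deletion. That situation calls for sampling within days. Your null males have normal histology and sperm counts, so cells lacking this channel survive, and waiting should not enrich for escapers. An early harvest would just give you sperm made before induction. Compare with tamoxifen-treated controls and confirm loss of the channel in each male's sperm, as usual.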